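How can a genuine ribosomal protein look unattached to ribosomes? I've been reading about splitting them with EDTA. Removing magnesium separates the subunits, but also loosens their RNA, so that the protein RPS10 is left near the top of the gradient. Evidently a separation can undo the association that it was meant to reveal.

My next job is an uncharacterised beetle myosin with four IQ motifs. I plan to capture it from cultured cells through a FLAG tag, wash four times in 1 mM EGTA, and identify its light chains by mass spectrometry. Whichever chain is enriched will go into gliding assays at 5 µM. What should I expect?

Here too, I count partners only after a treatment that the loosest may not survive. My washes correspond to the EDTA and gradient, the heavy chain to the subunit, and any quickly released light chain to RPS10. I expect a list biased towards the tightest binder, and possibly a motor that seems naturally slow.

For the beetle that is only a suspicion. But myosin-19 pulldowns in EGTA miss calmodulin, probably through washing, although it appears to fill two of three sites in the working motor. An excess of the chain that is enriched can even slow that motor.

I'll therefore run a second pulldown in 1 mM calcium, which recovers calmodulin on myosin-19, with IQ-free controls for both. Whatever appears, I'll titrate calmodulin from 0 to 10 µM into calcium-free gliding assays, testing the enriched chain separately and alongside it before choosing a supplement.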